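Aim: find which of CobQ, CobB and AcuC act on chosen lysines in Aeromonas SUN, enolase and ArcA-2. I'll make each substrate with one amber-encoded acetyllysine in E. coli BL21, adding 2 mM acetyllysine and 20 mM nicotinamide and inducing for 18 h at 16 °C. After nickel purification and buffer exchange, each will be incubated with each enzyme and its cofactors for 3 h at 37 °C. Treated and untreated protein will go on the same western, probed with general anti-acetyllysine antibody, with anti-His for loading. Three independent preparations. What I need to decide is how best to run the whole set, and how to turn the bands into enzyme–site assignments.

A general antibody reports every acetyllysine it recognises, so the first question is whether the engineered site dominates the band. E. coli acetylates other lysines, and long induction with nicotinamide favours their retention. However, host occupancy is typically around a percent or less per site, whereas nearly every full-length molecule carries the encoded residue. Background would rival that signal only if it were unusually heavy or the antibody recognised the chosen site poorly. This is unlikely for most constructs, and a wild-type lane will reveal exceptions.

Nicotinamide carryover could also make CobB look inactive, but column washing and buffer exchange should reduce it far below inhibitory levels.

The design is sound and can be run with one blot per substrate variant and preparation. Each should carry untreated protein, all three enzyme reactions, and wild-type protein expressed under the same conditions. Untreated samples should receive the same 3 h incubation in matching buffer. A short dilution series will establish linearity, and a known substrate will confirm that each enzyme is active. Any His-tagged enzyme must resolve from the substrate band.

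Acetyllysine signal is then divided by full-length anti-His signal and expressed relative to the matched untreated lane. An enzyme is assigned to a site when that ratio falls consistently across the three preparations, by more than the wild-type background could supply, with the substrate intact. An unchanged band means no detectable activity under these conditions. Comparisons should stay within each variant, and mass spectrometry is needed only where its signal barely exceeds wild type.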